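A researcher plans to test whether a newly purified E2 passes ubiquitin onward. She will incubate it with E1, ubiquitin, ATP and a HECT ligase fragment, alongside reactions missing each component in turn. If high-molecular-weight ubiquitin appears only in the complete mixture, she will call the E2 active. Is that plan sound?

Omitting an E2 subtracts chemistry, binding surface and contaminants together, so the lost signal cannot be assigned to chemistry. Indeed, on limited evidence, one truncated human HECT ligase can make chains with a noncatalytic variant. Her fragment might too.

To isolate chemistry, change only the catalytic cysteine to alanine, and compare equal concentrations of folded, separately purified mutant and wild type. Also check for a reduction-sensitive E2–ubiquitin band without ligase or partner. For Ubc13 relatives, run ligase reactions with and without the partner, counting monoubiquitination and free chains.

She should claim transfer only if the wild type charges and it alone yields product.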